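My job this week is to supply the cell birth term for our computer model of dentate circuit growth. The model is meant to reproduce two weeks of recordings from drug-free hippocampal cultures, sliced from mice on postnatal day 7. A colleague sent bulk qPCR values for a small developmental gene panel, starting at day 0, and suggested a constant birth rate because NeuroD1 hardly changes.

I cannot justify a constant from that. NeuroD1 is stage specific in the intact mouse, yet its total mRNA in explanted slices can stay put while granule cell births dwindle to about a tenth. The model would add far too many neurons.

DCX and Hes5 are the transcripts to inspect. If they sink to about half their day 0 level by day 3 and to 20–30% afterward, I need a declining term. Because they understate the drop, I will request BrdU/Prox1 counts from slices labeled on days 0 and 7 to set its size.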